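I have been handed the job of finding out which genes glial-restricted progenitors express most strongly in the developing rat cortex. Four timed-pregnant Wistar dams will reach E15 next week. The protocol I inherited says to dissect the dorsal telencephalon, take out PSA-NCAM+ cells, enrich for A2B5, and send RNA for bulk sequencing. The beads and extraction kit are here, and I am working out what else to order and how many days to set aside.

A bulk profile arises by adding together RNA from every cell in the tube, and the beads admit any cell with the right surface antigens. In E15 cortex that includes postmitotic neurons, at nearly eight of every ten selected cells. Same-day extraction would therefore give me a largely neuronal gene list, however stringently I washed the columns.

I need to separate the cells by something they do not share, namely their ability to attach and survive in progenitor medium. I will order fibronectin, laminin, DMEM/F12, N2 supplement, bFGF and a βIII-tubulin antibody, and set aside about seven days after sorting.

Each litter's cells will go onto fibronectin/laminin at 37°C, serum-free, with 10 ng/mL bFGF. Each will get two passages, and whatever fails to attach goes in the waste. Since the published basis is slim, I will stain for βIII-tubulin at both ends of the week, and lyse only once a sister well shows none in 300 cells.

My report will say "culture-expanded", because I cannot assume the transcriptome stays unchanged.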